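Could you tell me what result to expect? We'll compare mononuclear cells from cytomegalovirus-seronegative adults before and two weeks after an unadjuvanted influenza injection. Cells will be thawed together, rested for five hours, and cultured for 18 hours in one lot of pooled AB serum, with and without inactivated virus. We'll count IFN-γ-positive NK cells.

Sluggishness after thawing is a common worry, but your rest period allows for it.

A shared supplement can flatten a comparison, provided that it drives the thing being measured. Anti-influenza IgG in pooled serum can do this to CD107a and CD25, which then barely change after vaccination. You, however, are counting IFN-γ, which depends on IL-2 and largely persists without IgG. Your timing and donors also suit it, since the boost fades by twelve weeks and is small in cytomegalovirus carriers.

Expect a rise in some donors, though by no means all. Results vary among labs, so let your paired data confirm it. Use the intact serum as planned, subtract each no-antigen control, and compare each donor's two visits.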